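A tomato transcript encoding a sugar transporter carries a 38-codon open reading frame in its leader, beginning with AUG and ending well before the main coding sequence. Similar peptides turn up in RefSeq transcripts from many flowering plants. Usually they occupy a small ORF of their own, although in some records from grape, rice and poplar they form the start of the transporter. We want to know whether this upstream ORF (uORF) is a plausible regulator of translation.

Consider how each kind of gene would fill a database. If the peptide is really the transporter's N-terminus, most transcripts should encode the two together, with separate records arising from occasional splice variants or annotation errors. If it is a regulator, most should keep them apart, but splicing can sometimes remove the uORF's stop and join the frames. That can happen in any lineage.

Both explanations therefore predict fusions in distant species, and rejecting on that basis loses real regulators. They differ in the expected share of fused transcripts, so we estimate that share.

Search RefSeq transcripts with the uORF by tBLASTx, allowing E-values up to 2000 because short queries score weakly. To remove chance hits, require a main ORF match at E below 0.1, in frame within each transcript's largest ORF. Let F count transcripts whose uORF match lies inside that ORF, in any frame, and S count the rest. Provided F + S is at least ten:

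Fusion ratio = F / (F + S).

Theory cannot say how often a regulator fuses, so known regulators must set the threshold. They can reach about a quarter, and setting aside ratios of 0.3 or more keeps the known plant families. Protein segments can also score just under 0.3, so such a value is unresolved and deserves testing. Evidence near the boundary rests on one family, and error rates are unknown, so rescore known regulators in your database release.

Next, require the same peptide region in three or more orders, with median pairwise Ka/Ks below 0.5 using one sequence per order. Check protein databases and splice annotations, flagging widespread fusion as ambiguous.

Since both explanations predict conservation, function needs a reporter. Compare the native leader with one frameshifted across the conserved region and restored before the stop. Divide activity, normalized to a co-transfected control, by normalized reporter mRNA. Higher mutant translation supports sequence-dependent repression, while no difference leaves conditional regulation possible.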